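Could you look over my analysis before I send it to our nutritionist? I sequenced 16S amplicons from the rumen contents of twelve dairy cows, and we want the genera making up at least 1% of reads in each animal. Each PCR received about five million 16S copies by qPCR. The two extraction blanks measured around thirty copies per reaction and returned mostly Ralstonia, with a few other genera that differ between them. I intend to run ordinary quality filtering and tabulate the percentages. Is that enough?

Yes, go ahead. Blanks that disagree would concern me if your samples held little bacterial DNA. In that setting, stray reagent molecules enter reactions by chance and can claim a visible share of the reads, so a genus can look real simply because the blanks missed it.

Your reactions, however, started with five million copies. A genus at 1% corresponds to roughly fifty thousand of those, whereas the entire background is about thirty. Reagent DNA is more than a thousandfold short of your reporting threshold.

Here is what I would do.

1. Trim primers, filter on quality, denoise and remove chimeras as you normally would.
2. Assign taxonomy and confirm that each cow has adequate read depth.
3. Look through the blanks for abundant rumen organisms, as a routine check on handling.
4. Calculate percentages per animal and report the genera that reach 1%.
5. Include the sample and blank qPCR values in your methods.

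You have no need for an extra contaminant-based cutoff or replicate PCRs to answer this question.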